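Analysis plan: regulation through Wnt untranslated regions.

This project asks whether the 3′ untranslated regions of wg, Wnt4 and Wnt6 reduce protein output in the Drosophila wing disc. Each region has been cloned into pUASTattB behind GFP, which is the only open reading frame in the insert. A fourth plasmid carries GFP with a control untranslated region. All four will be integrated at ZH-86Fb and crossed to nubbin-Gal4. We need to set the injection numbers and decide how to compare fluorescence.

Transgenic lines arise when an injected embryo integrates the plasmid in its germline, survives and breeds. Throughout that time, the minimal hsp70 promoter may make a little product without Gal4. If the product is an active ligand such as untagged Wg, Wnt4 or Wnt6, this leak is the probable reason that larvae or pupae can die, and an insulated backbone is advisable. Outcomes with Wg vary between laboratories, so survival has to be checked for each construct.

Our inserts encode only GFP. The Wnt genes contribute untranslated sequence, so basal transcription cannot yield a ligand. We will keep standard pUASTattB.

We will inject about 250 embryos per plasmid, record survival and founders against the control as usual, and verify integration in the resulting stocks. Discs with one copy of the reporter will be dissected at the same stage and imaged with identical settings. For each animal, we will measure mean GFP intensity in one wing pouch and subtract background. Each reporter will be expressed as a ratio to the control mean, with a confidence interval.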